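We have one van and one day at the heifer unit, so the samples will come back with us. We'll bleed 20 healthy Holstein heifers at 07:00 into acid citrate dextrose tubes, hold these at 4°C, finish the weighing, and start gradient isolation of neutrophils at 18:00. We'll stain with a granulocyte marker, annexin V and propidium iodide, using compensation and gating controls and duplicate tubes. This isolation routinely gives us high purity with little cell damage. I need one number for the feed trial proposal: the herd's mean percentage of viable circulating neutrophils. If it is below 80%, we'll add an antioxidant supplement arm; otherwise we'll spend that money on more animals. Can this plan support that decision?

The required quantity is the viability of neutrophils in the circulation. The measured quantity is the viability of neutrophils recovered after eleven hours in cold blood followed by gradient isolation. The plan supports the decision only if the difference is unlikely to move the mean across 80%.

Sampling error is the first candidate. With an illustrative standard deviation of ten percentage points, 20 heifers give a 95% confidence interval of about five points either side of the mean. That is adequate unless the result is borderline. Compensation, gating controls and duplicates address staining error, while the routine performance of the isolation argues against substantial damage from that step.

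The holding time is not covered by any of these. Neutrophils are short-lived and continue to change after collection. Acid citrate dextrose prevents clotting and supplies glucose, but does not preserve their state at bleeding. Cooling slows apoptosis, yet prolonged chilling followed by warming during handling can itself injure cells and promote annexin V binding. Cells dying in the tube also escape the clearance that would remove them in the animal. The gradient may discard some damaged cells, but it cannot be assumed to cancel the error.

The size of this effect is unknown, so it must be compared with the available margin. Healthy heifers would be expected to have circulating viability well above 90%. From a true value of 95%, a loss of just over 15 points would trigger the supplement arm, and nothing stated excludes such a loss over eleven hours. All samples share the delay, so neither averaging nor duplicates would expose it. A low result could therefore commit the money to treating a storage artefact.

The delay comes from the order of work, which can be changed without a second van or visit. Handling at weighing may shift neutrophil counts, but is much less likely to make an appreciable fraction of the cells non-viable.

The plan should therefore be reordered before it is used for this decision. Weigh first, bleed immediately before departure, and begin isolation on arrival, aiming for about two hours from collection. Apply the 80% rule to the mean from those fresh samples.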